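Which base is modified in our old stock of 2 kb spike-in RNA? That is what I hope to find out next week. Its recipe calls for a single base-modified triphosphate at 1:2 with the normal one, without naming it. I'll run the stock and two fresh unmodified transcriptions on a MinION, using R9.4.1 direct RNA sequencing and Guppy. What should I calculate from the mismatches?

Rank positions against your controls. Summing errors by base can mislead, because biotinylated cytidine and pseudouridine both raise them mostly at U. Calculate mismatches / (matches + mismatches) per position, then normalize to the matching control rate, for which subtraction is a reasonable start. Your candidate is the base enriched in the 100 highest positions relative to the 100 lowest.

The evidence covers one heavily modified template, so check that a biotinylated cytidine standard gives C and that your controls alone give no similar enrichment. Use mass spectrometry if either check fails, and otherwise go with the ranking.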